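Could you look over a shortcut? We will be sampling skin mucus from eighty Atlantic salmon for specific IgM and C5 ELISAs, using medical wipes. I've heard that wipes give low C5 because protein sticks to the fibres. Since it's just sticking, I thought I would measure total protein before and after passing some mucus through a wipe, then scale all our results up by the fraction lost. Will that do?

A single correction factor is what most people would reach for, but the loss is selective. Wipes lower salmon mucus C5 with no detectable loss of specific IgM, so total protein can't stand in for either, and scaling both could inflate IgM. Retention is probably the cause, but the wipe could instead release something that disturbs the C5 assay, which your protein measurement would not reveal.

A direct comparison catches either problem:

1. Divide several scraped samples, both weak and strong, into 300 µL aliquots.
2. Spin them through filter tubes with wipe, with gauze and with no absorbent.
3. Run both ELISAs with dilution curves, keeping each matched set on one plate.
4. Express each concentration as a percentage of its no-absorbent partner.

Gauze is the first thing to try for C5, as it causes no clear drop in the tube, but it lowers IgM. Cotton lowers both. Before committing, compare gauze and wipes at equivalent spots on either side of the same salmon.

Drop the scaling factor. If those checks pass, take IgM with wipes and C5 with gauze, from fixed sites into separate tubes.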